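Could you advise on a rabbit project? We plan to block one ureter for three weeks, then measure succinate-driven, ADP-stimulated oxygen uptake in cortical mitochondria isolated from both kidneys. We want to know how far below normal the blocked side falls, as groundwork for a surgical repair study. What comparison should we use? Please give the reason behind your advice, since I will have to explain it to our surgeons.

Use time-matched, sham-operated rabbits, because comparing sides cancels any loss they share. In male BALB/c mice at day 14, cortical mitochondria from the unblocked kidney lose about half their ADP-stimulated respiration on succinate, while some other measures stay normal. That loss is established, but its cause is unknown. Circulating signals and differing survival during isolation are only possibilities. It has not been established in rabbits at three weeks, so check your unblocked kidneys against shams for every endpoint. Analyze all three groups, and give your surgeons blocked minus sham as the deficit.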